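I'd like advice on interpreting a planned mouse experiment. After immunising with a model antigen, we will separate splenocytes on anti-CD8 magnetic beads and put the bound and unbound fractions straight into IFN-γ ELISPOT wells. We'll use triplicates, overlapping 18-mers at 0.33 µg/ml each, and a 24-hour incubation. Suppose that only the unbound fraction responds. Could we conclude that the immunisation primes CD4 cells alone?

You would be reading silence in one population under conditions shown to work only for another. Populations can need quite different amounts of the same stimulus, so one's success is no positive control for the other.

Your dose suits human CD4 cells, but human CD8 responses to 18-mers can vanish there, even when a short epitope peptide remains active. If mice are similar, you could dismiss a real CD8 response.

It would be tempting to blame the beads or the missing presenting cells. Yet given enough peptide, human CD8 cells on beads produce about as many spots as CD4-depleted PBMCs, so one separation serves both assays with half the cells. Keep that design, and try 3.3 µg/ml per peptide in the bound fraction only. Leave the CD4 cells unbound at 0.33 µg/ml, since scant human data suggest a threefold penalty for either capturing them or raising their dose tenfold.

These figures need checking in mice. Using animals with a known CD8 response, titrate both fractions with matched DMSO, and compare bound CD8 cells with CD4-depleted splenocytes from equal starting numbers. Those two should agree before you interpret an empty well.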